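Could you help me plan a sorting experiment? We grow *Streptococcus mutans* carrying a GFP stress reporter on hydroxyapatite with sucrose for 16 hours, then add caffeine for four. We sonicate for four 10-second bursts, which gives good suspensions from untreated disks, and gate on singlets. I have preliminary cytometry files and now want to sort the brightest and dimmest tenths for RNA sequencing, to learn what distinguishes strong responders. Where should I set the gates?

Settle dispersal before drawing gates. Caffeine apparently induces a lectin that fastens cells to the matrix, so your strongest responders may sit in clumps that the singlet gate rejects. That loss is inferred, so examine your suspensions.

Give spare caffeine and control disks 4, 8, 12 or 16 bursts. In at least three transmitted-light fields each, divide the area of objects larger than pairs by total cell area. Adopt for both groups the fewest bursts that make this fraction similarly low, confirming that controls retain viability and fluorescence. Then collect fresh files and set your gates from those.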